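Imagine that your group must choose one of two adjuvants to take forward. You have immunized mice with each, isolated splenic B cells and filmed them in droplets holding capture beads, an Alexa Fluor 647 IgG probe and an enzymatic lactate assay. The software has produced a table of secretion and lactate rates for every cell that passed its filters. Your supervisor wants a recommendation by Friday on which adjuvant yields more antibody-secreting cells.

Your recommendation depends on which cells could be measured. Given lactate reagents, some B cells wipe out A647 fluorescence across their droplets. Expect anywhere from a tenth to over half to fade, depending on immunization and timing. So your two groups could differ simply in how many cells became unreadable.

Go back to whole-droplet brightness, because the bead ratio can hide this. Subtract the lowest later value from the first, divide by the first, and multiply by a hundred. Do the same for cells from both groups run without the kit, even if that means repeating the experiment. Their median loss plus three standard deviations is your cutoff.

Next, rule out tracking errors, check empty neighbors for bleaching, and test cell-free mix with added lactate. As a diagnostic only, see whether about ten millimolar N-acetylcysteine, supplied thirty minutes beforehand and in the droplets, stops the fading.

Can you score faders as nonsecretors? No, their IgG is unknown. Can you just delete them? That enriches for low lactate and possibly high secretion. Report their fraction per group, and if it is large, choose your adjuvant from the kit-free measurements.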